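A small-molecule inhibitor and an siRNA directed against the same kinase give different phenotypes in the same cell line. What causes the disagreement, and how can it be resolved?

Most often one reagent has an off-target effect: the inhibitor hits other kinases, or the siRNA represses other transcripts through its seed sequence. Next comes incomplete suppression, since a little residual kinase can sustain signaling. Both results can also be right, because knockdown removes scaffolding functions that an inhibited protein often retains. Some inhibitors may alter those functions too, by changing the kinase's own phosphorylation or location. PF-4708671, for example, blocks S6K1 while raising its Thr389 phosphorylation, though the consequences are less certain. Finally, a drug acts within minutes and often blocks paralogs, whereas knockdown takes days and allows compensation.

Start by blotting for the kinase, its activating phosphorylation and phosphorylation of a direct substrate under both treatments. If the drug raises the kinase's own phosphorylation, check its location too. Titrate the inhibitor, and suspect another target if the phenotype needs much more drug than substrate inhibition does. Then try a structurally unrelated inhibitor and two or three individual siRNAs at about 5 to 10 nM, matching drug exposure to the 48 to 72 hours of knockdown. Adding the drug to knockout cells is especially informative, since any remaining effect must involve another target, possibly a paralog.

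Rescue is the decisive test. Express siRNA-resistant wild-type and kinase-dead versions at near endogenous levels. If both rescue, the knockdown phenotype reflects a noncatalytic role. If only wild type does, it depends on activity, and if neither does, suspect the siRNA. A drug-resistant kinase mutant provides the equivalent test for the inhibitor.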